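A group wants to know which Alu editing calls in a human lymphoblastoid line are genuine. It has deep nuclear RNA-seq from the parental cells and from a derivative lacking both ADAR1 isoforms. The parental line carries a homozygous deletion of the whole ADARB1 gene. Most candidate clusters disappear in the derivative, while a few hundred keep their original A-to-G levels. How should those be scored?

Write the observed G fraction as E = editing + background. Removing ADAR1 leaves E(knockout) = editing sustained by ADAR2 + background. In intron-rich RNA, that first term can be large, so isolating background normally requires deleting both enzymes. Its reported size varies between laboratories and needs checking locally.

Here, ADARB1, which encodes ADAR2, is already deleted. Hence E(knockout) = background, and the ordinary comparison holds. Accept well-covered clusters with 1 − E(knockout)/E(parental) ≥ 0.85, and score the unchanged ones as false. As a check, editing-type clusters called in the knockout should be about as rare as C-to-T and G-to-A clusters.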